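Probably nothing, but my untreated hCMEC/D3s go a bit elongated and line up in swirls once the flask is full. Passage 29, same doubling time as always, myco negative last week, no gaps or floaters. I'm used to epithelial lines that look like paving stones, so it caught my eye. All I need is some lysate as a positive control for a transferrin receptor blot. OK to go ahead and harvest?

Yes, go ahead and harvest. hCMEC/D3 cells normally become elongated and line up in swirls at confluence, and passage 29 is within the commonly used range of up to about 35. They express transferrin receptor well, so they make a good positive control.

1. Rinse twice with cold PBS and scrape into cold RIPA with protease inhibitors, using about 0.5 ml for a T75.
2. Leave on ice for 20 to 30 minutes, then spin at about 14,000 g for 10 to 15 minutes at 4°C and keep the supernatant.
3. Measure the protein and load 10 to 20 µg. Expect a band around 90 to 100 kDa under reducing conditions, or a dimer near 190 kDa if reduction is incomplete.

Freeze the rest in single-use aliquots at −80°C, and this flask should cover plenty of blots.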